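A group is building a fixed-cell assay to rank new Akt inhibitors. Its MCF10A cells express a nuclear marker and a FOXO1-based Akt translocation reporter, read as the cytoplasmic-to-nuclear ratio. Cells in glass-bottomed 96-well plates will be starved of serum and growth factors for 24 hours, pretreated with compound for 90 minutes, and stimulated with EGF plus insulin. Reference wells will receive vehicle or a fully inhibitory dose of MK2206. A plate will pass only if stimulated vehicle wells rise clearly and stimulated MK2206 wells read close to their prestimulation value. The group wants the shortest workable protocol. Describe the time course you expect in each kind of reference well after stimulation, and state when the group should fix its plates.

After 24 hours without serum or growth factors, Akt activity should be low and the reporter mostly nuclear. Ninety minutes is ample for MK2206 to enter and bind, and it may lower the ratio slightly further. Each reference therefore has its own starting value.

EGF and insulin then activate Akt within minutes, and phosphorylated reporter is exported. Vehicle wells should rise within 5 to 10 minutes and approach a plateau by 15 to 30. With EGF alone I would worry about decay or pulsing, but insulin should hold the response well beyond an hour. Judged on these wells only, 15 minutes looks sufficient.

However, Akt is not the reporter's only route out of the nucleus. EGF also produces a strong early burst of ERK and RSK activity, and related kinases such as SGK can recognize the same FOXO1 sites as Akt. MK2206 blocks none of these. EGF also changes cell shape quickly, which can shift the measured cytoplasmic intensity. The ratio could therefore rise even with Akt fully inhibited.

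As that burst subsides, phosphatases should return the reporter to the nucleus unless Akt keeps phosphorylating it. I expect MK2206 wells to show a smaller, temporary rise, peaking around 10 to 20 minutes and settling near baseline by 45 to 60. Fixing during that excursion could fail a good plate and make strong inhibitors look incomplete.

Waiting carries little risk. Reporter turnover should be minor over an hour and largely cancels in a ratio, while feedback is unlikely to overcome a saturating inhibitor that stays in the medium. Formaldehyde should preserve the distribution, and small timing differences across the plate matter less once both references are steady.

I would fix at 60 minutes after stimulation, when vehicle wells should still be high and MK2206 wells should have recovered. Before screening, I would run one reference plate sampled at 0, 15, 30, 45 and 60 minutes to confirm the recovery. I am confident about the sustained vehicle response, and moderately sure of the size and timing of the inhibited transient.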